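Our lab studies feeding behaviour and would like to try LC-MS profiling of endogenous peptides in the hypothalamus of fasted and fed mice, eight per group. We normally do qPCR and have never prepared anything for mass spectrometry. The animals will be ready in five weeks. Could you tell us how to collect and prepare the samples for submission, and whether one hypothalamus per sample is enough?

One hypothalamus, roughly 10 to 15 mg, is normally enough for nanoLC-MS, so keep all eight replicates separate. I would heat-stabilise and freeze the tissue, then ask the facility to extract it. Contact them now and specify endogenous peptidomics without trypsin digestion.

The main difference from qPCR is that proteases swamp the real peptides with protein fragments within minutes of death. Kill mice at the same time of day, alternating groups, by your fastest approved method. Remove the brain within about a minute and treat it immediately in a tissue heat stabiliser if you can borrow one. Dissect using consistent landmarks, weigh, freeze on dry ice in low-binding tubes and store at −80 °C. Without a stabiliser, dissect on a cold plate and snap-freeze within three minutes, then heat at extraction without letting the tissue thaw first. Avoid RNAlater, TRIzol and detergents.

If you must extract, add 200 µL of near-boiling LC-MS grade water to each frozen sample and hold at 95 °C for ten minutes, or use cold water for already stabilised tissue. Cool, add acetic acid to 0.25%, sonicate on ice and spin at 16,000 g for 20 minutes at 4 °C. Pass the supernatant through a prerinsed 10 kDa filter, desalt on a C18 spin column, elute with 60% acetonitrile containing 0.1% formic acid and dry in a vacuum concentrator. Filters can lose larger peptides such as NPY and beta-endorphin, so compare a 30 kDa cutoff if those matter.

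Process all 16 together and submit on dry ice. Request randomised injections, a pooled quality control sample, label-free quantification and a search without enzyme specificity that allows amidation, acetylation and pyroglutamate.

Send two or three practice samples in the next fortnight. Plenty of proenkephalin, proSAAS and secretogranin peptides means you are ready, whereas mostly actin and tubulin fragments means you need faster collection or heating.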